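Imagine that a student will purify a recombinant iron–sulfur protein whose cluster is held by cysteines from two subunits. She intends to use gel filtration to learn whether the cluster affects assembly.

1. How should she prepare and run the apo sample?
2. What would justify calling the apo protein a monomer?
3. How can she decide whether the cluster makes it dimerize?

1. She should chelate an aliquot before assigning any size. Recombinant human NUBP1 can purify as a colorless, essentially cluster-free dimer, which hides a monomer that appears after chelation. Her protein's shared site is reason to check for this. She can try 100 mM pyridine-2,6-dicarboxylic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Treated, untreated and salt-matched mock samples should then run at equal concentration in 5 mM DTT.

2. She needs monomer from both chelation and a folded mutant lacking the shared cysteines. Agreement matters because the incubation might do something besides remove metal. If the treatment is not what distinguishes monomer from dimer, she should first check folding, free thiols and residual metal.

3. She should remove the chelator and incubate both proteins anaerobically overnight with DTT and up to 12-fold FeCl3 and Na2S, including a reaction without sulfide. After desalting, she should quickly measure size, iron and sulfide. Dimer with iron alone calls for a retest using a donor protein. If dimer returns only with sulfide and the intact site, she should report cluster-driven dimerization.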